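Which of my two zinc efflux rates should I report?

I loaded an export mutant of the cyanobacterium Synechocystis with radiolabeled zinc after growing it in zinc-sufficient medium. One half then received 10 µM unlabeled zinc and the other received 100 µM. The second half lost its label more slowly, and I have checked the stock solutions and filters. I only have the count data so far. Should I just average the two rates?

Don't average them, because the cells may be in quite different states. A chase doses cells with metal, and near their tolerance limit a tenfold increase can plausibly remove a third or more of the apparent efflux.

Get a growth IC50, the zinc concentration giving half inhibition, for this particular mutant. Then measure total cellular zinc by ICP-MS before and after both chases. If 100 µM approaches the IC50 and zinc content balloons, call that condition overload. The excess may be inhibiting the cells or diluting their label, so you cannot say that they export less zinc overall.

Don't assume 10 µM is safe either. Try a few doses around a tenth of the IC50, all comfortably above your tracer, plus a no-chase control. Fit C(t) = C0 × exp(−kt), check C0 against the measured load, and report k × C0, k and retained fraction from a dose without overload. Call the rate net, since tracer may still enter.

Published support is thin and may not extend to cyanobacteria, so include the IC50 and zinc totals with your result.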